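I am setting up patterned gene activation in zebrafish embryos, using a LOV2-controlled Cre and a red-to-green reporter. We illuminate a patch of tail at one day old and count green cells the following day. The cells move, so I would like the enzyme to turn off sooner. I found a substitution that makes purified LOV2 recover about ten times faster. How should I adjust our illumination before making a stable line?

Most people would divide the parent's shutoff time by ten, pulse more often, and keep the old background estimate. Both assumptions are unsafe. Recovery substitutions often compromise the cage, so expect green cells without illumination, accumulating from the moment Cre is expressed. Even an intact switch may deactivate only around twice as fast.

Before committing to a line, inject several candidates and the parent at equal doses. Divide each group between illumination and complete darkness, keeping temperature and scoring age identical. Avoid blue microscope light until scoring. Use saturating exposure to establish a ceiling, then report dark conversion alongside (light − dark)/(ceiling − dark). Eliminate candidates that leak or fail to respond.

With the rest, try 10-second and 60-second cycles, each illuminated for 10–50% of its length. Look for a variant that lags with long pauses but matches the parent with short ones. Lagging everywhere suggests lost enzyme activity.

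The basis for this advice is mostly one yeast construct, and results elsewhere are inconsistent, so rely on your dark-reared siblings to confirm it.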